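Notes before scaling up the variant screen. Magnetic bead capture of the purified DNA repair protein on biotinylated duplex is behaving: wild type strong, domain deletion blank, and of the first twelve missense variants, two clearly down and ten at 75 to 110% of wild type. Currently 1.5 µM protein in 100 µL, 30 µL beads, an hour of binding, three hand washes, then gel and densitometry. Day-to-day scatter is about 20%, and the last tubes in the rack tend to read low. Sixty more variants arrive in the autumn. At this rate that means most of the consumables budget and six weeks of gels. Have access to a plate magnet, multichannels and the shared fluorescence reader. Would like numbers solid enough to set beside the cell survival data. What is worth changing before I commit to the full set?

The main change is to lower the protein concentration, then move to plates. At 1.5 µM I may be saturating the DNA, so the ten apparently normal variants could hide substantial defects. With 20% scatter, I can't rank them anyway.

First I'll titrate wild type and one weak variant from about 5 nM to 1.5 µM, using 5 µL beads and as little duplex as gives a reliable signal. Screening near wild type's half-maximal concentration, and fourfold either side, should expose moderate defects.

The low last tubes probably reflect dissociation during longer washes, which reversing the rack order will confirm. The plate magnet and multichannel should even out the timing. I'll randomise positions and put wild type, the deletion and DNA-free beads on every plate. A fluorescent protein stain on the eluates could replace gels, provided it tolerates the elution buffer and shed streptavidin is negligible.

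Before committing, though, I'll check whether the reader does polarisation. If so, anisotropy is the better screen, with about 2 nM fluorescein duplex and twelve protein dilutions in 20 µL wells giving a Kd without beads or washes. I'll pilot it on the existing twelve, keeping beads as the fallback.

For comparison with survival, I want three independent days, values relative to same-plate wild type, and thermal melts on the hits to flag misfolding. A variant missing one backbone contact among many may capture normally despite poor survival, because the rest still hold the DNA. That varies between proteins, so I'll check its Kd before calling its binding normal.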